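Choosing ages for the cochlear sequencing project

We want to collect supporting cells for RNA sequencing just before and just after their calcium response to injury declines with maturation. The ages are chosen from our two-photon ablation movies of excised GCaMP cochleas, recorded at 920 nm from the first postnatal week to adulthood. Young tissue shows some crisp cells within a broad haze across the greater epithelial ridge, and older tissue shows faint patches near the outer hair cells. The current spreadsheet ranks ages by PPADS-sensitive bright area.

The haze and patches lack cell outlines, and they lie where damaged epithelium can brighten without any indicator. This brightening lasts about a minute and is reduced by PPADS, just like the calcium response. It also seems commoner before hearing onset, so the spreadsheet could select ages for a change in tissue optics.

1. Ablate several indicator-negative littermates at every candidate age, matching turn, depth, power, gain and lesion size. This step matters most. The signal comes and goes, and too little is known about its size to borrow a correction.

2. Immunostain for GFP at each age, so that you know which cells could report calcium.

3. Outline expressing cells and hazy patches separately on standard-deviation projections. Inspect single-cell traces, because staggered transients blur into a slow swell when averaged.

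4. Subtract a quiet background region and average the 30 seconds before ablation for F₀. Calculate ΔF = F − F₀ and ΔF/F₀. Accept rises that exceed baseline by three standard deviations and then fall. Use ΔF between genotypes, since a small F₀ magnifies ratios.

5. Score the haze by counting pixels above a fixed threshold suited to baseline noise. Subtract the preceding 30-second running mean to remove drift, and integrate positive deflections. Leave out the deflection immediately after ablation and read that period from regional traces.

6. Compare fresh sites before and during PPADS within each cochlea, in both genotypes, because pooling animals can hide the effect. Include drug-free pairs to expose order effects.

7. Rank ages using responses that follow expressing cells and clearly exceed age-matched negatives in both amplitude and drug-induced reduction. The bright, crisp cells will probably qualify.

Book the sequencing only if the decline remains. Until then, label the spreadsheet column as PPADS-sensitive fluorescence.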